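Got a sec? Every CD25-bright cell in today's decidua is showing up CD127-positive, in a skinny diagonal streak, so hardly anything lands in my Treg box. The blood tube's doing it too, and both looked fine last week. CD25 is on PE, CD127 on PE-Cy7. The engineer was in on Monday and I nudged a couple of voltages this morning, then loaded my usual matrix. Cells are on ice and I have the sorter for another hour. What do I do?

Rerun your compensation now, because the old matrix almost certainly doesn't match today's settings. Undercompensated PE spills into PE-Cy7, so the brighter a cell is for CD25, the more CD127-positive it looks, giving that skinny diagonal in both tubes. Your cells are probably fine, so leave them on ice.

- Check that the brightest cells are on scale, then leave the voltages alone. Restoring last week's values may not work after the service.
- Run unstained and single-stained controls. If you have none, use one drop of compensation beads per antibody, stain for 10 minutes and wash once. Use your actual CD127 vial, since tandems vary, and make sure the PE control is at least as bright as your CD25-bright cells.
- Calculate a new matrix and check that it is applied to the sort tubes. Do every colour if you can. Otherwise, prioritise PE, PE-Cy7 and the channels you nudged.
- Run the blood first. The streak should drop back into a CD25-bright, CD127-low population of roughly 5 to 10% of CD4 cells. Then check the gate on a little decidua and aim to be sorting within 25 minutes.

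If you have no beads, stain spare unstained blood cells with CD25 PE alone. A diagonal in that tube confirms spillover, since it contains no CD127 antibody. Increase the PE subtraction from PE-Cy7 until the PE-positive and PE-negative cells have the same PE-Cy7 median. Use a biexponential axis so you can see if you overshoot.

If it won't straighten, or needs far more compensation than usual, get the core staff to check the PE-Cy7 filter and mirror, which may have been moved on Monday. If you're still stuck with 30 minutes left, sort live CD3+ CD4+ cells on the brightest CD25, ignoring CD127, and save an aliquot for FOXP3 staining because some activated cells will come along.

While the controls stain, check the drop delay if nobody has today, filter the decidua and get your collection tubes ready.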